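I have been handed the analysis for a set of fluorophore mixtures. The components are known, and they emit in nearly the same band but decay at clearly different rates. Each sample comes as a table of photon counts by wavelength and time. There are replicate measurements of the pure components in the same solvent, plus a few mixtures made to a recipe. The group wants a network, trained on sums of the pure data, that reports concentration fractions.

What will the network actually learn? If I scale each table by a single number, the easiest cue is the spectrum, since it raises or lowers entire decays. But these spectra barely differ, so any small mismatch between a real mixture and my sums could pass for a large change in composition. I need to take that cue away.

I'll subtract background, crop from the peaks, and express the references per unit concentration at equal exposure. Then I'll form fraction-weighted sums over all compositions, using assorted replicates. Summing has to precede normalization so that relative brightness survives and my labels stay true.

Next comes the decisive part. I'll cut the weak channels, placing one fixed boundary where replicate lifetime fits become erratic, because boosting those channels only boosts noise. In every table, simulated or measured, I'll divide each remaining channel by its own peak height before flattening.

This approach rests on little evidence, and simulated validation can't expose the mismatch. I'll run both normalizations on the recipe mixtures and look for components that vanish.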